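A single radioactive spot on a chromatography plate can flatter a lipid preparation. When bee venom enzyme converts phosphate-labelled phosphatidic acid into lysophosphatidic acid, some product can shed its phosphate, probably through a contaminating phosphatase. The resulting unlabelled lipid stays in the extract unnoticed.

A tidy proton NMR spectrum can be equally deceptive. Hydrochloric acid, used to strip a protecting group from a very electron-rich ring, can replace the ring's bromine with chlorine, probably by reversing bromination. Both preparations reach a part of the molecule that was supposed to be a bystander.

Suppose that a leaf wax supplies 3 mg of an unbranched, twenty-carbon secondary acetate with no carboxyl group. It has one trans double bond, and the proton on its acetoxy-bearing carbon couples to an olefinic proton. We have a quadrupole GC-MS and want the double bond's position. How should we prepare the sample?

The customary reagent is dimethyl disulfide with iodine. However, the coupling places acetate beside the alkene, where it may depart as the phosphate and bromine do. One wax component could then be reported as two.

In fatty esters at room temperature, allylic acetates give mainly two isomeric mono(methylthio) alkenes even after four days, with tris(methylthio) products minor. Their free alcohols mainly add normally, but acid hydrolysis destroys those adducts and leaves mostly thioethers. Similar behaviour in this wax is a suspicion that needs checking.

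Run a pure, similar allylic acetate alongside it for four days. Exchange should give products 12 mass units below the starting compound. If they appear, read spectra across each peak and use the fragments only to locate the three-carbon unit. Hydrogenate a separate, unhydrolysed portion over Adams' catalyst and locate its oxygen by alpha cleavage. The original double bond lies between the other two carbons.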